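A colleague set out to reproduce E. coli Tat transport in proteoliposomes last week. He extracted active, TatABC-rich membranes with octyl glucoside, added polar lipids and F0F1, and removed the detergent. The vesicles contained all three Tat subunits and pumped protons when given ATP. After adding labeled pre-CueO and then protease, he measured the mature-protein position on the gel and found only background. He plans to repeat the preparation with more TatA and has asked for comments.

Extra TatA helps only slightly. The likeliest cause is a shortage of MPIase, the inner-membrane glycolipid that seems to bring precursors to the translocase. Active starting material is no guarantee, because little MPIase is recovered on reconstitution, probably owing to its water-loving glycan. The repeat should go as follows.

First, he should secure purified E. coli MPIase and keep cdsA under native control in his source strain. He should make donor phospholipid liposomes holding 25% MPIase and 25% dioleoylglycerol relative to phospholipid, plus a control batch with dioleoylglycerol alone.

For the proteoliposomes, he should sonicate 13 mg of E. coli polar lipids (20 mg/mL in 50 mM HEPES-KOH, pH 7.5, 1 mM dithiothreitol) and dissolve them in 5% octyl glucoside on ice for 15 minutes. After 30 minutes with 200 mg of Bio-Beads SM-2 at 4°C, he should add 1 µM F0F1 and titrate in extract. At least three more hours of cold mixing, bead removal and an hour at 170,000 × g complete this stage.

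The decisive step is fusion. Four parts proteoliposomes and one part donors, by phospholipid, go through three freeze-thaw-sonication cycles and a 0.4 µm extruder, giving roughly 5% of each additive.

The assay takes 45 minutes at 37°C with precursor, 1 mM each of ATP and MgSO4, and ATP regeneration. Proteinase K (0.5 mg/mL, 20 minutes, 25°C) and trichloroacetic acid precipitation follow.

His scoring must change too. Signal cleavage may fail, probably because leader peptidase is diluted, so he could miss successful transport by reading only the mature position. He should divide all protected CueO, including precursor, by loading-corrected input.

Because the requirement rests on two substrates in one laboratory, the control fusion matters. Protection should also disappear on omitting TatABC or F0F1, adding protonophore, digesting in detergent, or using a twin-lysine signal.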